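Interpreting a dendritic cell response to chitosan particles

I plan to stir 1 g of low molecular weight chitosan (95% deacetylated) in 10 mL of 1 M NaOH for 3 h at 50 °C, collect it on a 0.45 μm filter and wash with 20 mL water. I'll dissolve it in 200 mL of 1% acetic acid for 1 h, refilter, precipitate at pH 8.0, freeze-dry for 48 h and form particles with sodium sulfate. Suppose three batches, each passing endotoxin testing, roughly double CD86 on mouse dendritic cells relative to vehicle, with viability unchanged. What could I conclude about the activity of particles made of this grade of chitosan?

The first thing to weigh is whether the cleanup changes the polymer, since alkali can deacetylate chitosan and acid can shorten it. Substantial deacetylation generally takes roughly 10 M NaOH or more at higher temperatures, and your material has only 5% acetylated units left. Likewise, an hour in 1% acetic acid should cause negligible hydrolysis. The purified material should still represent the grade you started with.

Chitosan also binds endotoxin and could mask it in the assay. However, warm alkali inactivates endotoxin by cleaving the ester-linked fatty acids of lipid A. Enough would have to survive that treatment and escape detection in all three batches, which is unlikely if the usual spike recovery passed.

You could reasonably conclude that sulfate-formed particles of this grade reproducibly raise CD86 about twofold on mouse dendritic cells at the tested dose, without loss of viability. The response is most likely due to the particles themselves. It is evidence of phenotypic activation, although claims about cytokine production or T cell priming would need their own measurements.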